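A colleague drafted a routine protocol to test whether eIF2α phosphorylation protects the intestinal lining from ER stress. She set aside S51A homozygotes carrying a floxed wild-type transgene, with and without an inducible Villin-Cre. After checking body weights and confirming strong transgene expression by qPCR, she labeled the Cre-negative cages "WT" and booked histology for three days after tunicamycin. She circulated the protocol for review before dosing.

Add Cre-negative heterozygous littermates carrying the transgene, and make them the controls. The mice labeled "WT" still make mutant protein from both alleles, and strong transcription may add little normal protein. They could fail under stress too, making phosphorylation seem less important than it is.

Measure total epithelial eIF2α protein as a fold change, R, over nontransgenic tissue. Assuming the mutant protein stays constant, (R − 1)/R estimates the wild-type portion. Anything under a heterozygote's nominal half deserves caution, although no safe cutoff is known.

Next, pilot homozygous and heterozygous carriers, each with and without Cre, through all three days, since damage may simply arrive late. Use close monitoring and humane endpoints, and compare phosphorylation, CHOP induction, crypt cell death, and survival. Rebook histology for a time before the most vulnerable group worsens, or pilot a smaller dose.

Report the rescued homozygotes separately, and use them as controls only if they match heterozygotes on those measures. Evidence for incomplete rescue is thin and may not extend to this line or to gut, which is why the pilot is needed.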